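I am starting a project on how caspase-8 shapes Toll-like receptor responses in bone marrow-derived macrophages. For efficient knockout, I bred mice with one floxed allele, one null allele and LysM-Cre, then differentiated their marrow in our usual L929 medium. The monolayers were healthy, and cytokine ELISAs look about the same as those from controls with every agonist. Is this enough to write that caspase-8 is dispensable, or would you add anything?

Calling caspase-8 dispensable now could mean describing cells that still express it. In your cross, one excision removes the only working copy. That may happen while progenitors still depend on it, so the survivors are largely cells that Cre missed.

First, test your differentiated cells by PCR and immunoblot. If caspase-8 remains, change both the donors and the medium. Use flox/flox LysM-Cre mice, in which complete loss may come late enough to be tolerated, with Cre-negative flox/flox littermates as controls. Replace L929 medium with 100 ng/mL recombinant M-CSF. Resist adding necrostatin-1 throughout or crossing out Ripk3, since either suppresses much of the cytokine phenotype and could give another false negative.

Replate on day 6 at 1.75 million cells per well in six-well plates. Add 10 ng/mL LPS the next day, and measure cytokines and LDH at 3, 6 and 12 hours.

This does not work in every lab, and the timing account remains a hypothesis. Establish good yield and protein loss in a small run before repeating your agonist panel.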